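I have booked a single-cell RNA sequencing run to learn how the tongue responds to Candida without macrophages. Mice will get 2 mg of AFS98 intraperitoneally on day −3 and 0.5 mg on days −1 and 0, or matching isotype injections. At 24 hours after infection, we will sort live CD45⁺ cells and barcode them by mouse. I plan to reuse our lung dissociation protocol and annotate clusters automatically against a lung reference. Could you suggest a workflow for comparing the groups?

Plan for treated tongues that still contain macrophages. This regimen largely eliminates Langerin⁺ dendritic cells (DCs), whereas Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells remain about as numerous as in infected controls. Tongue Langerin⁺ DCs are also CD64-high, so labels borrowed from lung could call the vanishing cluster macrophages and appear to confirm your premise.

1. Use infected isotype mice as the main comparator, because infection by itself shifts Langerin⁺ numbers down and Langerin⁻ numbers up. Include treated and untreated uninfected mice, at least for cytometry, to assess residents.
2. Replace the lung protocol, which may miss intraepithelial cells. Remove muscle, mince, and incubate with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I at 37°C for 45 minutes. Strain, and skip the density gradient.
3. Run an aliquot with counting beads, since cluster proportions cannot establish absolute loss. Divide live CD45⁺CD11c⁺MHCII⁺ cells into four subsets using Langerin and CD11b. If you enrich these subsets alive, substitute EpCAM for Langerin.
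4. Review the annotation by hand. Identify Langerin⁺ DC clusters through Cd207, Epcam and Zbtb46, and do not let Fcgr1, which encodes CD64, overrule them. Leave the CD11b-low Langerin⁻ subset unassigned, because it combines high F4/80 with Batf3 dependence.
5. Distinguish incoming monocytes by Ly6C and CCR2. They keep arriving under blockade and can fill the CD11b-high Langerin⁻ gate even if residents decline.
6. Accept the treatment as effective when Langerin⁺ counts fall sharply, preferably with confirmation in stained epithelial sheets. Then compare expression within surviving populations, treating each mouse as a replicate.

Expect fewer IL-17A-producing lymphocytes. Loss of DC-derived IL-1β, IL-6 and IL-23 is the likeliest reason, though blockade may also affect the survivors.

Keep the counting aliquot even if cells are scarce. Support for this pattern is slim, does not rule out partial macrophage loss, and says nothing about macrophages outside the CD11c⁺MHCII⁺ gate.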